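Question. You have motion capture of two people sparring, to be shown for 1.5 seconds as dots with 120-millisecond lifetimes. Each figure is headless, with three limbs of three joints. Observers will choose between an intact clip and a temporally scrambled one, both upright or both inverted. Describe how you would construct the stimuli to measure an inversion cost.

Model answer. The effect of inversion is being measured through a comparison, and inversion acts on both sides of it. A loss shared equally by two alternatives can leave their difference intact, so the foil should lack the quality that inversion weakens.

Here that quality is probably looking human. Sliding whole limbs against each other seems suitably configural, but probably preserves it, and gives nearly equal thresholds in both orientations. Biological motion processing would go undetected.

I would therefore break the timing inside each limb. I would take an independently chosen segment, draw three offsets within ±0.75k seconds, where k is scrambling strength, and reuse them in every limb, shuffled afresh among its joints. Separate staircases on k would give upright and inverted 75 percent thresholds, with the inverted one expected to be about twice as high.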